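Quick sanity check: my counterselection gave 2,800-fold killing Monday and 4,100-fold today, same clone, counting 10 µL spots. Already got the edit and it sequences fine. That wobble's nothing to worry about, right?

Right, that's nothing to worry about. The two results differ by about 1.5-fold, which is ordinary variation for spot counts, and both show strong killing.

A 10 µL spot with 20 colonies carries roughly 22% sampling error on its own. Fold killing is a ratio of two such counts, so each estimate is uncertain by about 30% before you add any pipetting error from the dilutions. The number of spontaneous escapers also varies between cultures, depending on how early they arose. For your notebook, "roughly 3,000- to 4,000-fold in two experiments" covers it.

The counterselection only had to get you the edit, and the sequence confirms that it did, so there's no reason to repeat the assay. Freeze the edited strain from a purified colony, if you haven't already, and carry on.

If you use the system again:

- Keep a stock of this cassette-carrying clone, since it makes a good positive control for new batches of plates.
- Start from a fresh single colony, which limits the buildup of escapers.
- Investigate only if killing drops about tenfold or more, or most survivors still carry the marker. Fresh plates and a fresh streak from the freezer are the first things to try.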